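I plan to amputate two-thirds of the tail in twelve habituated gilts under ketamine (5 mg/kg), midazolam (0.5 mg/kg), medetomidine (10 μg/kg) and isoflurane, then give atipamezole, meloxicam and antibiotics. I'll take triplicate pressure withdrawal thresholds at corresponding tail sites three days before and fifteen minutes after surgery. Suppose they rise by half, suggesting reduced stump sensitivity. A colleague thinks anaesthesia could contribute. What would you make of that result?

A withdrawal threshold depends on the pig being alert and able to respond, as well as on what the tail senses. For anaesthesia to explain the rise, the drugs would have to be still acting when you test, and at fifteen minutes they almost certainly are.

Atipamezole reverses medetomidine, but it does not reverse ketamine, midazolam or isoflurane. After a short operation, ketamine can still provide analgesia, midazolam still causes sedation and muscle relaxation, and some isoflurane may still be washing out. Recovery from that combination takes roughly tens of minutes to a few hours. All of these effects raise the force needed to provoke a response, and they could readily raise it by half. Meloxicam, as it takes effect, would also blunt any developing inflammatory tenderness.

Your baseline comes from awake, undrugged animals, so every pig changes in both drug state and surgical state between the two readings. Habituation and triplicate measurements improve precision but cannot separate those changes. The stump could even be more sensitive, as freshly injured tissue often becomes, with sedation hiding it.

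To separate them, randomise gilts to amputation or a sham procedure with the same drugs, anaesthetic duration and handling, and test matched tail sites. Take the main readings once they are walking, feeding and responding normally, for example at 24 hours and one week, keeping analgesia the same in both groups. Testing a distant, uninjured site would also help reveal generally reduced responsiveness.

Your colleague is right. Residual anaesthesia is the most likely explanation for the rise, and this result would not show that amputation reduces stump sensitivity.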